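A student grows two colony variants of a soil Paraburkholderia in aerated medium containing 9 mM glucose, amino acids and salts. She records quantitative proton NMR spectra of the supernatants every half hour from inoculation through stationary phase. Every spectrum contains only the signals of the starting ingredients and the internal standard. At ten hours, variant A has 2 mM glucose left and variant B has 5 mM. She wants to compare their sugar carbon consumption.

**1. Most people would first multiply glucose loss by six. What does that give?**

It gives 42 mmol carbon/L for A and 24 for B.

**2. When would that calculation mislead?**

It misleads when cells oxidize glucose to extracellular gluconate or 2-ketogluconate, which can happen without an annotated glucose dehydrogenase. Consumption must then be calculated from glucose plus those products.

**3. Does her calculation stand?**

Yes. Either product would have added NMR signals, and none appeared at any stage. She can report that A consumed more by ten hours.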